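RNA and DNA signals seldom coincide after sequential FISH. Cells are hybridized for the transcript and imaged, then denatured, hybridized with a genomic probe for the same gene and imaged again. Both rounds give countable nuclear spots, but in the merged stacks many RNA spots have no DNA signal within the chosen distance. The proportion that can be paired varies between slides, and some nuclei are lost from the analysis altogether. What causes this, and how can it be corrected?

The likeliest cause is that nuclei move or deform between rounds. Remounting shifts and rotates the field, while denaturation swells, shrinks or detaches nuclei to a different extent on each slide.

Overlay the two DAPI stacks first. A shared offset calls for 3D registration on DAPI or attached beads, whereas offsets that differ between nuclei require registering each nucleus separately. Changed outlines or missing nuclei indicate damage. For that, use coated coverslips, postfix in 4% formaldehyde for 10 minutes after the RNA round, never let the cells dry, and use the mildest denaturation that works, starting around 75 to 80 °C for 3 to 5 minutes in 70% formamide with 2× SSC.

If the nuclei align, count the DNA spots. Fewer than the expected copy number suggests poor hybridization, so titrate permeabilization and denaturation. If the counts are right, the RNA spots may be released transcripts, which can form even a single compact spot away from the gene. Intronic probes will identify the transcription sites.

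Set the pairing distance from the measured registration error and a well-expressed control gene, checking chance pairing against randomized positions. If the control pairs well but many of your spots stay distant, report the distances and don't use that RNA to mark the active allele, since the nearest allele need not be its source. Report excluded nuclei for each slide, since their loss may bias the result.

If distortion persists, detect the RNA with a hapten-labelled probe and tyramide deposition, which survives denaturation, then image both signals together in one session.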